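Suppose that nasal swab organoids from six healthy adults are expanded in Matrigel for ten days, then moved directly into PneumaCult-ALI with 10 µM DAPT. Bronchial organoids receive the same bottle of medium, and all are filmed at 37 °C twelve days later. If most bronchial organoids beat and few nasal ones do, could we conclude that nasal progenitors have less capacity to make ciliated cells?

Faulty medium is an unlikely explanation, since the same bottle supports the bronchial cultures.

However, one schedule is being applied to two tissues that may reach it in different shapes. When a structure needs space to develop, a difference in available space can pass for a difference in ability. Here the cilia face inward. Lung organoids expand as hollow spheres, whereas nasal ones can stay mostly solid and then show little beating, probably for lack of room. The conclusion could therefore blame the progenitors for their surroundings.

A fairer test opens the nasal lumens first. After expansion, give four days of Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. Confirm that lumens are larger and more common, then change to complete PneumaCult-ALI with 10 µM DAPT, feeding every other day. Dense beating can follow in 6–10 days. Laboratories differ on the need for this step, so retain directly switched wells from each donor and compare the fraction of all organoids that beat.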